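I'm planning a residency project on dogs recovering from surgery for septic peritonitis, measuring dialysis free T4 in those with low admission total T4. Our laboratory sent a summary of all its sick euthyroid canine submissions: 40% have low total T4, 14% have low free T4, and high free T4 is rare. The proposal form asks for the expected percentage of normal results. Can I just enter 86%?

Your laboratory's summary covers all sick dogs, whereas you will test only those with low total T4. Nearly all the low free T4 results sit within that 40%, so 86% is too optimistic.

Assuming they all do, the proportion normal is 1 − f/t, where f is the fraction with low free T4 and t is the fraction with low total T4. You get 1 − 0.14/0.40, or 65%.

Better still, have the laboratory extract that subgroup directly, ideally in dogs as sick as yours, because free T4 tends to drop as illness worsens. Confirm that the kit and reference interval are unchanged, and keep to one laboratory and a single thaw. Different measurement conditions can produce very different percentages.

If its records don't match your patients, enter 41% to 97%. Findings are few and vary between laboratories for reasons still unknown, so run a small pilot to see what holds for you.

Finally, include a repeat panel in recovered dogs two to four weeks after discharge. Low free T4 during sepsis is insufficient to diagnose hypothyroidism.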